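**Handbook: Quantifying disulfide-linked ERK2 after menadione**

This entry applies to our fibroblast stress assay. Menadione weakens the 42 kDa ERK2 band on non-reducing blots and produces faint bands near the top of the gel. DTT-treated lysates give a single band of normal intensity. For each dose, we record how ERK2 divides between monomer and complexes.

Scoring lost monomer as complex can overcount badly, because oxidized monomer may be invisible until reduced. Evidence comes from one protein, so test ERK2 on a diagonal gel.

1. Block thiols before lysis to prevent artificial disulfides.
2. Separate without reductant to preserve original sizes.
3. Reduce the excised lane (initially 500 mM DTT, 65 °C, 15 minutes) to restore detection.
4. Rerun it crosswise and blot, so former complexes leave the diagonal.
5. Divide off-diagonal signal at monomer height by all signal at that height to estimate the complexed fraction.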